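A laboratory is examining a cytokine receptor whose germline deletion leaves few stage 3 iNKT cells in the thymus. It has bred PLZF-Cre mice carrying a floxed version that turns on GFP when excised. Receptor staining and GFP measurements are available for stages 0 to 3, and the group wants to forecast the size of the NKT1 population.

Protein loss occurs at promoter onset plus the excision delay plus the decay time, and never in cells that escape Cre. A germline-sized deficit therefore requires that this sum precede the receptor-dependent step in most cells. At each stage, measure the GFP-positive fraction and its receptor intensity as (deleted − background) / (stage-matched control − background). Late excision with lingering receptor favours near-normal NKT1 numbers, as holds for Il2rb. That is a single precedent, so check your allele: rapid excision, rapid turnover or a continuing requirement could still produce depletion.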